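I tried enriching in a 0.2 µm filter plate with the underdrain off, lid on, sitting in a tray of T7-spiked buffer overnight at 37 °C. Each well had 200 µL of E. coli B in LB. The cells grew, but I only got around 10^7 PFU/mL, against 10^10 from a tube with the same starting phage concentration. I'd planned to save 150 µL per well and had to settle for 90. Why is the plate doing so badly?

Given the missing volume, I'd suspect the loose lid first. Unsealed wells can evaporate or drain even while touching the buffer, and titres fall.

- Press adhesive PCR film, not a breathable seal, onto every rim. Phage still diffuses in, and the restricted air shouldn't prevent enrichment. Match the liquid levels, use a humid box and shake gently.
- The cells may also have reached stationary phase, when T7 multiplies poorly, before much phage arrived. Try 100-fold fewer cells. Prewet the membranes and lower the plate at an angle to avoid bubbles.
- Put LB in the tray, since buffer draws nutrients out.

Sealing may not close the whole gap, so next run, seal half the plate and compare volumes and titres. Also spike some sealed wells directly, in a separate tray. If only those approach 10^10, entry is the bottleneck; if none do, suspect growth conditions. Titre the trays too, because progeny escape. If yields stay low, 10^7 PFU/mL is ample for detection, and you can amplify positives in tubes.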